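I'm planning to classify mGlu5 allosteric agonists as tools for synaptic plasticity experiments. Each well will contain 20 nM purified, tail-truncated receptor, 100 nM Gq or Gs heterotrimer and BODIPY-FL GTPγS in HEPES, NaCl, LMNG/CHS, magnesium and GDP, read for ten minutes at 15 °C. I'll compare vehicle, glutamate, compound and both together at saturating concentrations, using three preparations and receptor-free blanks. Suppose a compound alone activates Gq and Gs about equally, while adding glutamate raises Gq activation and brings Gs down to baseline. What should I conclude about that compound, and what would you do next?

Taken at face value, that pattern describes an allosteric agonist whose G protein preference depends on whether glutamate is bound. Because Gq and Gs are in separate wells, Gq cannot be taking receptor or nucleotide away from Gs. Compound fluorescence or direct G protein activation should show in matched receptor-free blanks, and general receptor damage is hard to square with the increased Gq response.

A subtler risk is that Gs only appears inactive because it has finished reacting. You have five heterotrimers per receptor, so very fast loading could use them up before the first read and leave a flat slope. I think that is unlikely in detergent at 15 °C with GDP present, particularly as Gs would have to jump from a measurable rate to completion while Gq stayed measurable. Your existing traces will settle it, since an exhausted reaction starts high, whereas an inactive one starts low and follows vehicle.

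What does every well share that a synapse does not? One answer is that the receptor sits in a micelle. Its transmembrane domain binds the compound and drives the G protein, and its surroundings can shift the balance among its active states. CHS does not recreate a bilayer, so the doubly occupied receptor might fail to activate Gs here yet do so in a membrane. Strong Gq activation cannot exclude that, because the two partners may have different requirements, and all three preparations would repeat the same distortion.

For now, conclude only that glutamate removes the compound's Gs response in LMNG/CHS, and leave the compound unclassified. Next, put the same receptor preparation into bicelles or nanodiscs and repeat all four conditions with both G proteins, comparing each with vehicle in lipid. If Gs activation returns with both ligands present, its loss depended on the environment. If the loss persists, ligand-directed selectivity becomes more credible, and you should confirm it with full-length receptor in cells before any plasticity work.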